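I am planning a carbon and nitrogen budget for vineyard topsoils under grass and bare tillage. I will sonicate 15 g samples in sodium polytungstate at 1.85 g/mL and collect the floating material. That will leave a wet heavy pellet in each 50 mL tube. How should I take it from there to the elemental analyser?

Your pellet will hold both target and an unwanted extra, which invites a cleanup. But removing the extra can remove a particular slice of the target, leaving the budget short and lopsided. Microbiologists meet this when they delete sequence reads from a related gene as clutter, and so undercount the species that mostly yield those reads.

Your clutter is salt, and washing it out also mobilises organic matter from the sodium-saturated soil. You would underestimate mineral-associated carbon, perhaps more under grass if that soil is richer.

Leave the pellet unwashed, because three washes sacrifice approximately a tenth of total soil carbon. Since reagent will remain, analyse the powder for C and N first and buy a low-nitrogen grade. Standard polytungstate can push nitrogen recovery above 100%.

Aspirate all you can, move the pellet to a tared dish along with any transfer water, and dry to constant mass at about 50 °C. Weigh and grind the lot. For each element, multiply concentration by this mass, including its salt, and divide by your starting dry soil mass.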